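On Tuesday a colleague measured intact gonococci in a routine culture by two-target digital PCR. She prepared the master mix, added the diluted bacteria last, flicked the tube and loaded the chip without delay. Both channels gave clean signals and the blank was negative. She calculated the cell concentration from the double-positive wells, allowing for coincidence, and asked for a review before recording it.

Her haste reduced the time the bacteria spent in PCR mix, but that mix can lyse gonococci, and DNA freed in the tube disperses across wells. Clean signals cannot exclude such losses. She should change the sequence: cells in fresh, PCR-compatible medium go in first, concentrated reagents second, and oil directly afterwards. Bursting then leaves a cell's two targets together. This requires a chip that can be partly filled and topped up without displacing anything. Her original bias is unknown, and running the two sequences side by side would gauge it.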